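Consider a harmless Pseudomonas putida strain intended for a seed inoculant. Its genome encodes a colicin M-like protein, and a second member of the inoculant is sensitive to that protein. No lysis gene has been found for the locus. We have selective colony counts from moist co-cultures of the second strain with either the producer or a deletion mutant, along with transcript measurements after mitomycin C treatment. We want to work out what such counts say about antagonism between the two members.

Let N producers each contain q units of bacteriocin, and let a fraction f release their contents. Neighbours encounter a dose D = Nqf. Induction raises q, but if f is almost zero, D remains negligible. Abundant transcript is therefore compatible with no killing.

The design must first make N large and then raise f. Grow the mixtures on filter discs for 16 hours, then dry them for 4 hours at about 33% relative humidity, aiming to lose roughly 99% of producers. Dying cells are the probable source of free protein. Proteins of this family disrupt cell wall synthesis, so let survivors regrow, unrinsed, on fresh medium until hour 48.

Write the final sensitive count beside the mutant as M = Sdg, where S is the count before drying, d is drying survival and g is regrowth. Beside the producer it is P = Sdgb, where b is bacteriocin survival. Thus log10(M/P) = −log10(b), provided producer and mutant rebound equally. A dried-to-undried ratio would not cancel d.

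This reasoning extrapolates from syringacin M. Check it in P. putida by immunoblotting cell-free washes of dried and undried discs for tagged protein.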